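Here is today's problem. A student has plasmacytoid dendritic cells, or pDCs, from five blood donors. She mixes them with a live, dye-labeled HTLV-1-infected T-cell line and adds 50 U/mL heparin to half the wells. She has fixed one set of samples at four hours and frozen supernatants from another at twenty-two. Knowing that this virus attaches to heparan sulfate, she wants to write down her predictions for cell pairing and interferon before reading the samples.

A quick answer of "both fall" would probably get the direction wrong. She should predict that both rise. Competition makes sense for free particles, but her virus sits in an intact matrix on the cell surface. There it seems to be shielded, while heparin's long, charged chains can plausibly tie that matrix to a pDC. More contact then gives more sensing.

To check, she stains the fixed samples for CD123, confirms real pairs by imaging cytometry, and divides pairs by the sum of pairs, single pDCs and single infected cells. She compares that fraction, and interferon, with and without heparin within each donor. She also needs pDCs given a soluble TLR7 agonist. If heparin leaves that response alone while raising pairing and interferon, adhesion is the likely cause.

Does transmission rise too? It may not detectably change, so it needs its own reporter T-cell assay. And remember that the evidence is thin and the bridging is inferred. She should titrate heparin to learn how large her effect is.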